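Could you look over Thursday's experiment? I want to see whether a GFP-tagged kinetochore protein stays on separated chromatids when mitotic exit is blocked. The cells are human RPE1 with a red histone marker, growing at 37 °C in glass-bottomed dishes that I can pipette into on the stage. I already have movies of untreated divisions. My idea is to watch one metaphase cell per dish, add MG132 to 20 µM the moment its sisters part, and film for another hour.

Your timing is right. Adding MG132 at separation fails when the drug acts slowly, as in Drosophila S2 cells, where many cells must be dosed about 30–60 minutes ahead and chosen afterwards. You have RPE1 cells, which respond quickly enough for addition at onset, so go ahead one cell at a time.

1. Dilute the MG132 in warm medium beforehand, so that a single addition mixes quickly and brings the dish to 20 µM.
2. Find a cell with a tidy metaphase plate and take a baseline image in both channels.
3. Watch the histone signal at short intervals with the pipette ready. Addition at onset or 1–2 minutes earlier works, but 1–2 minutes afterwards is too late.
4. Add the drug at the first sign of separation, record both times and leave it in. If you miss the moment, withhold the drug and choose another cell.
5. Film for your planned hour. The chromatids should remain apart and condensed, with no new nuclei, long after untreated cells would have exited.
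6. Measure background-subtracted kinetochore GFP over time, using the same imaging settings as for your untreated divisions. Start a fresh dish for each new cell.
7. Verify the arrest in a few additional dishes by adding 10 µM RO-3306 after 30–60 minutes of holding. Inhibiting Cdk1 should cause almost immediate exit. If you have a tagged cyclin B1 line, its signal should remain detectable during arrest.

Review each movie from beginning to end. Held cells often return to a metaphase-like arrangement, and each chromatid mass may build its own spindle, so score the frames before and after reorganisation separately. Finally, Cdk1 remains active in this anaphase-like state. Your untreated movies will tell you whether any retention of the protein also occurs in ordinary anaphase.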